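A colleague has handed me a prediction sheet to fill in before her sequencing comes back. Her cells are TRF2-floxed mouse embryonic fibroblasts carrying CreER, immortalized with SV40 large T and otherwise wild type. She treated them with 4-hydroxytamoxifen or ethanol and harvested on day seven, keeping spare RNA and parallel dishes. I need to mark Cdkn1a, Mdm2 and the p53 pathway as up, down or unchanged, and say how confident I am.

My first impulse is to mark everything unchanged because of large T. But "otherwise wild type" means p53 is there, merely restrained. What is pushing against that restraint? Scores of exposed chromosome ends have been signaling for days. Inhibition that permits growth in an ordinary dish need not survive that.

So I'll put Cdkn1a clearly up, perhaps near the top, and the pathway up. Mdm2 gets an up too, with less confidence about its size. I also expect the cells to stop multiplying. I won't guess fold changes, because the evidence is slim and large T may still blunt things.

Her spare RNA can settle the size by quantitative PCR against the ethanol samples. From the parallel dishes I want TRF2 and RAP1 blots and a colony assay, since undeleted cells could take over and hide the response.

Once the reads arrive, I'll test the gene ranking for Hallmark p53 and senescence enrichment. Cdkn1a alone wouldn't convince me, so I'll want Mdm2 and Gdf15 to agree. Until then, I won't accept inactive p53 as the explanation for anything missing.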